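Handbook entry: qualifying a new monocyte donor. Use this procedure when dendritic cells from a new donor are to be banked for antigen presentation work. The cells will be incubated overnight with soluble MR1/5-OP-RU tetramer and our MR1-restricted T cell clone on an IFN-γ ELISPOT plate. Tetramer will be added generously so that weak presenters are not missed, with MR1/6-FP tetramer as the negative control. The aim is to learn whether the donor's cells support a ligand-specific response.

Generous dosing onto dendritic cells is the concern. Under those conditions 6-FP tetramer triggers IFN-γ despite being inactive on coated plates, though this is known just qualitatively, for one clone.

1. Combine the donor's cells with our clone, because coated plates cannot validate this control.
2. Add 6-FP tetramer at the top dose and several dilutions, because no cutoff is established.
3. Include equal 5-OP-RU doses and reagent-free wells to define signal and background.
4. If the control rises, try reducing both tetramers, and verify the result, since this may not work.
5. Adopt a dose at which only 5-OP-RU exceeds background.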